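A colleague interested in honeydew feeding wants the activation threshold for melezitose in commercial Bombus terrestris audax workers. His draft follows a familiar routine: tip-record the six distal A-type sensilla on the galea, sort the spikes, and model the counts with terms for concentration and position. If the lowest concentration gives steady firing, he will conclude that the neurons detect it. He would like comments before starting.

Steady firing would not establish detection, because these sensilla also fire to the solvent. Positions 4–6 fire more to plain water than positions 1–3, and neither safeguard in the draft deals reliably with that. Sorting, in practical experience, leaves water spikes together with those of the main sugar neuron. The position term assumes that each position's background is the same for every stimulus, yet lactose, xylose and mannose above about 10 mM turn it off. He should not assume that melezitose leaves it alone.

Restricting the work to the quieter half is a workable alternative, though it has not been compared with correcting the full set. It still needs a water reference, since those positions are not necessarily silent.

I recommend recording sensilla 1–3 in every worker, with demineralised water and melezitose at 10, 100 and 1,000 mM, or a 500 mM maximum if solubility requires. He should fit a mixed model with bee as a random effect, test each concentration against water, and report the lowest that exceeds it at post hoc p<0.05.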